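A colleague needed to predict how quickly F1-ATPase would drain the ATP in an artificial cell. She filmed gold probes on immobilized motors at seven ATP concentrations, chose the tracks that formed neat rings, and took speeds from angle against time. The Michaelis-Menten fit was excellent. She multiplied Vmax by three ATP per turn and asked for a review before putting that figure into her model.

Her model may drain ATP too slowly. Choosing rings can exclude most rotors and favor slow ones, lowering Vmax by perhaps a fifth while Km and the fit look normal. She should compute every track's power spectrum of x + iy, with forward power F and reverse power R. She should select on sum(F − R)/sum(F + R) above drift frequencies, starting at 0.15, and read speeds from the Gaussian center of F − R, since noisy angle traces lose turns. Comparing rings with the other rotors will check the bias, whose size is uncertain.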